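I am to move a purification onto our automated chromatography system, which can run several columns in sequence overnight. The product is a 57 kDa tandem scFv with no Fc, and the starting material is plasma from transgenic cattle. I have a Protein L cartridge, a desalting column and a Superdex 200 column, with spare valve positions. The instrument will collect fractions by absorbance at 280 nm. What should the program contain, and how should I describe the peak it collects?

Most people would program Protein L, then size exclusion, and call a single peak pure. I am tempted too, since the charts say Protein L does not bind bovine immunoglobulin. But a tandem scFv captured from bovine plasma brings along bovine IgG, albumin–product complexes and bovine kappa light chain. Perhaps slight retention matters when IgG is so abundant, or perhaps the contaminants ride on the product. Automating the run gives me no reason to expect anything cleaner.

So I need Protein G in a spare position. My product has no Fc, which is exactly why this helps: the resin holds IgG and lets the scFv pass. Protein A would also take out most of the IgG, but less of it.

My sequence will be as follows.

1. At the bench, I precipitate the plasma with 50% saturated ammonium sulfate, bringing down most of the product and leaving most albumin in solution.
2. I redissolve the pellet in phosphate-buffered saline and load it on Protein L.
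3. I elute with acid, neutralize, and exchange into phosphate-buffered saline at pH 7.2.
4. I send that pool over Protein G and collect the flow-through.
5. I run the flow-through on Superdex 200 and collect the monomer, which will contain little albumin.

Step 4 is the one I must program with most care. An affinity template normally sends unbound material to waste, and here that would discard my product. I also have no established figure for product loss on that column, so I won't promise a yield.

As for the final peak, absorbance cannot tell me whose protein is in it. A kappa-chain species that runs at about 50 kDa on nonreducing gels stays with the monomer through size exclusion. I will route the Protein G outlet to collection and name the final pool "scFv monomer with residual bovine kappa chain."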